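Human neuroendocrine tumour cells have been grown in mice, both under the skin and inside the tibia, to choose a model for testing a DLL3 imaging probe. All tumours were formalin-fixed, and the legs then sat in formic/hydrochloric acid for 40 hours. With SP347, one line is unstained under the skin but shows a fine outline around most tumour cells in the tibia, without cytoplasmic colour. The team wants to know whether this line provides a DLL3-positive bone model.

Start from what happened to each sample. The tibial tumour differs from the subcutaneous one in both growth site and acid exposure. Attributing its staining to the site requires that acid be unable to add signal. Yet a day or two of strong acid can put membranous SP347 staining on negative cells, as well as reduce the granular cytoplasmic staining typical of true expression.

Two histories could therefore produce these outlines. The cells may have lacked DLL3 throughout, or they may have expressed it and lost the recognisable pattern during processing. Counting more cells cannot distinguish them.

It follows that, after recording each compartment separately, the team should mark this model "indeterminate, possible decalcification artefact" and leave it off the positive list.

To decide, they must remove the processing difference by staining tibial tumour that is undecalcified or has undergone validated gentle decalcification. The artefact is known only from limited cultured-cell evidence, so they should also give half of a negative subcutaneous tumour the same 40-hour treatment. New outlines in that half alone would implicate the processing.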